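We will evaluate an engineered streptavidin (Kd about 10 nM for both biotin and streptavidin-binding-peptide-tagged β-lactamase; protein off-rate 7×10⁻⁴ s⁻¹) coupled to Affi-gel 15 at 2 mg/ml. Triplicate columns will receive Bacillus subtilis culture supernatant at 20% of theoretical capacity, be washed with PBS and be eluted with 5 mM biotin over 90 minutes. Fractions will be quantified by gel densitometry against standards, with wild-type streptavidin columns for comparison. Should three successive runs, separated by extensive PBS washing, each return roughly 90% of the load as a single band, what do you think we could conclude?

The first question is whether tagged protein stays on the matrix. An off-rate of 7×10⁻⁴ s⁻¹ gives a half-life of about 17 minutes, so 90 minutes leaves roughly 2% bound. Biotin at 5 mM greatly exceeds the roughly 0.13 mM binding sites and prevents rebinding. Affi-gel 15 has a cationic spacer that could adsorb acidic proteins, but the salt in PBS weakens this, and coupling and quenching consume its reactive esters. The recovery itself limits all losses to about 10% per run, so carryover could supply only a small part of the next eluate.

Biotin also acts beyond elution, because it occupies the sites needed for the next load. With a Kd of 10 nM, it can rebind many times on its way out of the bed, making PBS regeneration slow and possibly incomplete. Loading at 20% of capacity could conceal considerable residual occupancy. However, the first elution saturates the column, so 90% recovery in runs two and three directly shows that washing restores enough sites for this load. Wild-type streptavidin should remain blocked and capture little after its first elution.

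The supernatant brings proteases and some biotin, either of which could spoil capture, while the matrix could shed streptavidin subunits. Repeated high recovery of a single full-length band argues against any of these being substantial, although minor contaminants could lie below the stain's detection limit.

The result would support the intended conclusion: the engineered matrix purifies this tagged β-lactamase from culture supernatant in one step, with roughly 90% recovery and high electrophoretic purity, and is reusable for at least three runs with only PBS washing. That claim applies to the loading and wash volumes tested. Claiming restoration of full capacity would additionally require comparing breakthrough on fresh and regenerated columns.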